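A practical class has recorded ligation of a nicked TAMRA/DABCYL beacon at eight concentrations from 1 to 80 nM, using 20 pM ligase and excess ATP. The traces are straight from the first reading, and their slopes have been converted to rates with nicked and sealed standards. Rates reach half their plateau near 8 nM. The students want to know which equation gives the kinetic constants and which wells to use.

At steady state, the occupied fraction of enzyme is [S]/(Km + [S]). Multiplying by kcat[E] gives v = kcat[E][S]/(Km + [S]). Calibrated fluorescence slopes equal v provided that brightening follows sealing promptly.

That condition can fail at several hundred nanomolar beacon, where a delayed signal can imitate inhibition. This series ends at 80 nM, already ten times Km, and shows neither lag nor decline. The ordinary equation therefore applies to every well. Fit them all by nonlinear regression, and divide the fitted Vmax by 20 pM to obtain kcat.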